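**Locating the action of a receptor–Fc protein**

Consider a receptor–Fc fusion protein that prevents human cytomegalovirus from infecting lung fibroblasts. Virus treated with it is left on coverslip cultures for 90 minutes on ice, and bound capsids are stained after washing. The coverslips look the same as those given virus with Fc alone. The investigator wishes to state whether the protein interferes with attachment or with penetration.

Repeat the binding comparison with virus added directly at 37°C. Ice may reveal only initial tethering, and a protein that appears harmless to binding there can leave warm cells with roughly half as much virus.

Allow 20 minutes for binding and 100 more in fresh medium with the same protein. Tally surface and internal particles together, then assess penetration separately as the share of capsids that have lost an envelope label. Call the block purely post-attachment only if the total holds steady. This caution rests on sparse evidence, so check falling totals for degradation by sampling earlier.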